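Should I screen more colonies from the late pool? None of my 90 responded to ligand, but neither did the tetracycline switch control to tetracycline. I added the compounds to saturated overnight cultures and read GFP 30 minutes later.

Not yet. With the control failing too, those 90 haven't really been tested. Saturated cells make little new protein, and existing GFP takes hours of growth to dilute out, so 30 minutes won't reveal switching.

1. Start with the control, diluting an overnight culture about 1:100 into fresh medium with and without tetracycline. For yeast, 100 to 250 µM is usual, while bacteria need a subinhibitory dose.
2. Grow yeast for 16 to 24 hours, or bacteria for 4 to 6, diluting as needed to avoid saturation.
3. Read GFP per OD, subtracting nonfluorescent cells given the same compound.
4. Once the control responds, rescreen the same 90, including constitutive GFP to catch nonspecific effects.

If the control stays flat, make fresh tetracycline, protect it from light and sequence the construct.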